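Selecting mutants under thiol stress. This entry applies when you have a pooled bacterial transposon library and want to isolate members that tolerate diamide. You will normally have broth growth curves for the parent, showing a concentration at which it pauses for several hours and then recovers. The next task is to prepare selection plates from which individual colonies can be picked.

1. Center a plate pilot on one tenth of the broth dose. The full dose can prevent all colonies, probably because a culture consumes diamide collectively while isolated cells face continual resupply through agar.
2. For 2 mM in broth, pour 0, 50, 100, 200, 300 and 400 µM. Keep steps close, since halving the right dose can admit poorly tolerant satellites and doubling it can empty plates.
3. Use fresh plates and the screen's pretreatment, antibiotic and inoculum, because each can shift the window.
4. Choose the dose giving discrete colonies without satellites at 40 hours.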